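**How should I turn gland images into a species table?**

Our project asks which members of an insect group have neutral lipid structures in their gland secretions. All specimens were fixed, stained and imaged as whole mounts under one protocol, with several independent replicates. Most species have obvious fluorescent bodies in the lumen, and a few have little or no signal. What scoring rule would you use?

**Best answer:** Use three categories, and start all your faint or dark species in "unknown". A shared protocol does not ensure shared dye access. One species' gland wall can keep stain out even after fixation, producing a false negative that replicates perfectly.

To resolve those species, cut the epithelium of further glands and stain again, so that dye meets the secretion directly. Verify in transmitted light that the contents stayed, and look close to the cut. Open a positive species too, to check that the bodies withstand cutting. Avoid detergents, which may remove lipid. Add differential interference contrast (DIC) imaging and a chemically different stain, such as LysoTracker Deep Red, bearing in mind that neither identifies lipid.

Assign "present" whenever luminal bodies take up the neutral lipid dye, whether the gland is intact or opened. Assign "absent" when exposed contents are negative with both dyes and DIC finds no similar bodies. Leave everything else unknown.

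How often walls exclude dye is not established, so compare intact and opened glands for each of your negatives.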